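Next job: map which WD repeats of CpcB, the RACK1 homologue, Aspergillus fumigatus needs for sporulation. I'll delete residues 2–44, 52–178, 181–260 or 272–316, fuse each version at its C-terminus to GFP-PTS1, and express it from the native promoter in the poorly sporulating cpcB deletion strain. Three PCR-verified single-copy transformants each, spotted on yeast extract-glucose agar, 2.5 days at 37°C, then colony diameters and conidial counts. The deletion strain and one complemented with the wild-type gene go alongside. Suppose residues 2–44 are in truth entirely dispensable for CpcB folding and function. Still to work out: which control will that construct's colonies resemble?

If residues 2–44 are dispensable, my first thought is that the construct should rescue. But I need to check what else separates it from the wild-type complement, and that is the GFP-PTS1 tag.

PTS1 is a peroxisomal targeting signal, and at the extreme C-terminus it is exactly where Pex5 recognizes it. Peroxisomes import folded proteins, so correct folding offers no protection. CpcB, as a RACK1 homologue, works on the cytosolic 40S ribosome and with cytosolic signalling partners. The fusion should be carried away from them.

Could enough stay behind to rescue? Ribosome binding might capture some before import, giving partial function. But PTS1 import is generally efficient, RACK1 is normally needed in amounts comparable to ribosomes, and a single native-promoter copy offers little surplus. I wouldn't expect the remainder to restore normal growth. The tag's effect doesn't cancel, because neither control carries it.

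I therefore expect colonies most like the deletion strain, with reduced diameter and poor sporulation, falsely suggesting that residues 2–44 are essential. I would rebuild the series without PTS1 and include full-length CpcB with the identical tag, confirming rescue and cytosolic fluorescence before interpreting any deletion.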